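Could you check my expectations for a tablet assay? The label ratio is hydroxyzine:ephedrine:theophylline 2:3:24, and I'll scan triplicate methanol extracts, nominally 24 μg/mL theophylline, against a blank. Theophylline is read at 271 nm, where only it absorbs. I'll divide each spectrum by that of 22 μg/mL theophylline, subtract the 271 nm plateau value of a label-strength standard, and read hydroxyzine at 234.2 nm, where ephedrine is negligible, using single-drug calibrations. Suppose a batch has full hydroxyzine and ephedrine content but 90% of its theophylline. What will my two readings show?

The extract contains 21.6 μg/mL theophylline, 2 μg/mL hydroxyzine and 3 μg/mL ephedrine. Since only theophylline absorbs at 271 nm, that reading follows its concentration directly.

Spectral overlap need not spoil the hydroxyzine reading. Dividing by the 22 μg/mL theophylline spectrum turns the theophylline contribution into a constant at every usable wavelength, and ephedrine is negligible at 234.2 nm. However, the constant disappears only if the value subtracted matches the sample. Here the sample's plateau is 21.6/22 = 0.982, whereas the label-strength standard gives 24/22 = 1.091. Subtracting the latter leaves an offset of −0.109, equivalent to removing 2.4 μg/mL of theophylline that was never present.

The importance of this offset depends on the absorptivities at 234.2 nm. Hydroxyzine is near its maximum there and theophylline is approaching its trough, so hydroxyzine absorbs very roughly twice as strongly per unit mass. The excess subtraction therefore cancels about 1.2 μg/mL of the 2 μg/mL hydroxyzine present. For the error to stay below 5%, hydroxyzine would have to absorb about 24 times as strongly as theophylline, which is implausible at this wavelength.

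Theophylline will correctly read 21.6 μg/mL, or 90% of label, but hydroxyzine will read falsely low, very roughly 40% of label despite being fully present. The exact shortfall in μg/mL is 0.109 divided by the slope of the hydroxyzine ratio calibration, and all three extracts will share this bias. The remedy is to subtract each sample's own 271 nm plateau, or equivalently to use its ratio amplitude at 234.2 nm minus that at 271 nm. The readings should then be about 90% for theophylline and 100% for hydroxyzine.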